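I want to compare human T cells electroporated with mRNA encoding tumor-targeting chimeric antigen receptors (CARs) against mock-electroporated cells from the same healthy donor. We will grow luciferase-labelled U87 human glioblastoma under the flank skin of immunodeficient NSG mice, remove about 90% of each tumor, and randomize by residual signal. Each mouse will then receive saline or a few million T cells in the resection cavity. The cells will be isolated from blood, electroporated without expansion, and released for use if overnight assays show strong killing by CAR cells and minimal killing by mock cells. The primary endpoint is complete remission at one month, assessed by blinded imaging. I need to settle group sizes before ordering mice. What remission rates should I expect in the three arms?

Could surgery alone produce remission? Removing 90% leaves a tenth of the tumor, which needs only a little over three doublings to recover. U87 grows readily in NSG mice, so saline remissions should be rare. Could imaging miss regrowth? Flank tumors are superficial, and a month gives surviving cells time to become visible, so that worries me little.

Does minimal overnight killing mean that mock cells will behave like saline? The donor and U87 are unrelated, and the T cells retain their native receptors. Roughly 1 to 10% of T cells recognize a given foreign HLA type. Among three million cells, that means perhaps 30,000 to 300,000 potential responders placed directly against a small residual tumor. Resting cells need days to activate and multiply, so an overnight assay would miss them. Unexpanded cells retain considerable proliferative capacity, and NSG mice cannot reject them. Seven divisions would turn those responders into millions well within a month. Limited costimulation could slow this, although surgical inflammation and recognition of mouse antigens could help it. Mock cells therefore have a real chance of clearing tumors.

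How long will the CAR advantage last? The mRNA decays and is diluted by division, so expression should largely disappear within a week. CAR cells should reduce the burden sooner, but for the remaining three weeks both arms depend on the same native response. Their remission rates may converge.

What would that do to group sizes? Distinguishing 80% from 10% takes about ten mice per arm, whereas 80% versus 60% takes over eighty, at 80% power and the usual significance threshold.

I would plan on about 0 to 10% remission with saline, 60% with mock cells and 80% with CAR cells. The exact figures are uncertain and donor-dependent, but I consider substantial mock remission more likely than not. Run a month-long pilot with six mice per arm and the intended donor before placing the main order.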